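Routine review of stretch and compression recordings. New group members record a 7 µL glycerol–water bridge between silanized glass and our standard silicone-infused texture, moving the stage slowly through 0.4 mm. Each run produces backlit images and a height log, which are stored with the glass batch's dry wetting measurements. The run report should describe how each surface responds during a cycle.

1. Report both contact radii, because sliding happens almost entirely on the infused texture.
2. Plot the glass angle throughout the cycle. That end responds by tilting its meniscus, typically over about double the dry range.
3. Keep runs that lack advancing and receding plateaus. Oil carried over the bridge can build a ridge that pins on the glass, so neither dry values nor slippery behavior should be assumed.
4. Compare sessile drop angle ranges before and after oil arrives. Widening supports the ridge explanation, which has only indirect evidence so far.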